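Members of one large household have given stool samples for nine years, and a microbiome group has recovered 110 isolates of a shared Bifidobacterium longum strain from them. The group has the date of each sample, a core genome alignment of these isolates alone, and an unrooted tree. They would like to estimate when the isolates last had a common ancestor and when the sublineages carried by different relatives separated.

**1. How did these data come about, and what follows for the analysis?**

Substitutions accumulated as the strain descended from one ancestor. Under a strict clock, each branch receives a Poisson count with mean rate × duration. Related isolates share branches, so their distances from the root are correlated. Root-to-tip regression, which TreeTime and ape's rtt use for rooting, overlooks this and can choose the wrong root. Durations then clash with counts. Expect something like a fifth to two fifths of such fits to fail diagnostics despite a correct clock, although the share may vary with sampling and software.

**2. How should the group date the tree?**

They should use regression only to look for temporal signal, since a high R² confirms neither root nor clock. The essential move is to let the dating fit choose the root, which keeps failures to a few percent. With branch lengths in substitutions, they can run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Treedater or LSD with root search also works.

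**3. How should they check the answer?**

First, they should run DiagnoDating's posterior predictive check. It simulates substitutions on the dated tree and compares the mean, variance and maximum branch length, and the internal share of total length, with those observed. The p-values need false discovery rate correction.

Next, they should examine residuals on posterior trees, because point estimates give too little spread. For a branch with l substitutions, draw u uniformly between F(l−1) and F(l), where F is the Poisson cumulative distribution with mean rate × duration. Test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value across trees.

If a regression-rooted fit fails, they should refit jointly and compare roots. Persistent failure calls for inspecting extreme branches and considering rate variation, recombination, population structure or weak signal. A pass does not prove the dates.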